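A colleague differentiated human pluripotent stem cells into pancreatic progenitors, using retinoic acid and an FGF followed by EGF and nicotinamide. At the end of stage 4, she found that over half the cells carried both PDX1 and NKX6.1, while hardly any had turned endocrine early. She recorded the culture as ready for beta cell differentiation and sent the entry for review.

Neither observation establishes readiness. Her medium lacks a BMP inhibitor, so the double-positive cells may themselves carry an intestinal program and yield very few endocrine cells. She should stain CDX2 with both markers and divide triple-positive cells by all PDX1+/NKX6.1+ cells. If that share is high, she should try 50 ng/mL Noggin throughout stages 2–4. A fall in CDX2 will not settle the matter, since LDN193189 confined to stage 2 can lower it without improving differentiation. Evidence for the rescue is limited, so approval should await C-peptide+/NKX6.1+ yields from old and new conditions induced together.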